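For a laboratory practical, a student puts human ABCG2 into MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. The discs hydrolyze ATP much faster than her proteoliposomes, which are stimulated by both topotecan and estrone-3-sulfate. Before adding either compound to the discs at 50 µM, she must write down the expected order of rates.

Question 1. Which membrane system should she base her prediction on, and what order follows?

She should use each compound's behavior in nanodiscs, since reconstitution can reverse an effect seen in liposomes. Estrone-3-sulfate should be highest, the drug-free sample next, and topotecan lowest.

Question 2. A classmate says the discs already run at full speed, so neither substrate will matter. What does he miss?

Basal activity is simply the speed of the empty cycle. With a fraction f loaded, v = (1 − f) × v_empty + f × v_loaded, which can move either way. The cycle with estrone-3-sulfate is faster still, whereas the cycle with the larger topotecan is slower, probably because it hinders closure of the transporter. That explanation is inferred from structures and is not a proven size rule.

Question 3. Would a decrease make topotecan a pure inhibitor?

No, because ABCG2 transports it. She should confirm the decrease by titration and in independently made discs, include a known inhibitor for comparison, and establish transport by measuring topotecan uptake into proteoliposomes.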